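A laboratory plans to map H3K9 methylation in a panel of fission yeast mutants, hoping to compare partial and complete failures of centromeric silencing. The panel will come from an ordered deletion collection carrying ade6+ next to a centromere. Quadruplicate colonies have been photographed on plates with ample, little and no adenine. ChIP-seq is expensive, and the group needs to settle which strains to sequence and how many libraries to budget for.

The budget follows from the panel, and the rule for choosing the panel follows from how colonies report expression.

Wild-type heterochromatin represses ade6+. With little Ade6 enzyme, cells make little adenine and accumulate a precursor that yields red pigment. Losing silencing therefore both improves growth without adenine and makes colonies paler on low adenine.

A severe defect shifts both signals so far that either finds it about equally well. A partial defect gives a modest shift, which other influences can imitate. Anything that reduces pigment formation or storage could turn red to pink, whereas better growth without adenine requires an adenine supply. This explanation is plausible but untested. The practical expectation is that intermediate growth is some four times richer in known silencing genes than intermediate colour. A partial-defect group chosen by pinkness could thus waste much of the sequencing.

This leads to the following procedure.

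1. Use adenine-free PMG plates grown at 32°C for roughly five days, with mild sir2Δ distinguishable from wild type and clr4Δ marking a strong defect. Flag sick strains from the supplemented plate.
2. Give colony size a score G of 1 for strong, 2 for intermediate, 3 for just above wild type or 4 for wild type.
3. Accept every strain with G ≤ 2. Colour supplies neither a condition nor an allocation.
4. Because support comes from a single insertion site, compute known genes ÷ total strains per class for both readouts. Extend the cutoff until known genes run out, checking that mild ones are captured.
5. Confirm deletions by PCR, including known genes that failed to score.
6. Require native centromeric RNA at twice wild type or more by RT-qPCR. Retest failures with ura4+ at the same site to identify adenine-specific effects.

The number of libraries is then (validated strains + controls) × replicates, plus inputs. The panel will exclude essential genes and may lack weak mutants such as those of SHREC.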